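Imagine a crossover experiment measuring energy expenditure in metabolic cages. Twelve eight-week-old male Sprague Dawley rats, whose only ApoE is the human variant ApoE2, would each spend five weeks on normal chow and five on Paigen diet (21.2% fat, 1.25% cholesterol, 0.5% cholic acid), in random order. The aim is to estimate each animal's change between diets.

What threatens the paired readings?

This Paigen recipe kills such males inside three weeks, before that period ends.

Will every facility see this?

Results vary by lab, so consult your own matching survival records. Failing that, try three or four rats for the full five weeks beside chow-fed controls, observing twice daily under approved humane endpoints.

When should the crossover begin?

It should wait for good survival. After any death or distress, stop the feed and test a milder one. When a diet passes, start all twelve with ongoing monitoring.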